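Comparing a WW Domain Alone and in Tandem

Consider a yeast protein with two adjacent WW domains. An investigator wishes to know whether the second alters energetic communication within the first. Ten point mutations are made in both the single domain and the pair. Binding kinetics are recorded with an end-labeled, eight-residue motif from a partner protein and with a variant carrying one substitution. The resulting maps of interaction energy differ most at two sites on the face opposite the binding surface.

Assigning these sites to the second domain's influence is premature, because the ligand and its label also contribute to coupling. Extending a minimal peptide can erase strong distal couplings and bring two maps closer together while scarcely changing affinity. Recurrence at a second motif position offers no protection. The generality of this behavior is not established, so each system needs its own control.

Repeat the cycles in both constructs with a natively extended peptide bearing the same substitution, including at least the two sites and several near zero. Form each dissociation constant, koff/kon, from phases of a single, stated conformation. The coupling is

RT ln[(Kp × Kl)/(Kw × Kpl)],

where the subscripts denote mutant protein, mutant ligand, wild-type pair and double mutant. Negative values indicate more than additive weakening.

At each length, subtract the single-domain value from the tandem value and propagate replicate errors. Differences smaller than roughly 0.2–0.3 kcal/mol carry little weight. One retained at both lengths supports a neighbor effect for those ligands. One lost on extension is specific to the short labeled complex, although not necessarily an artifact.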